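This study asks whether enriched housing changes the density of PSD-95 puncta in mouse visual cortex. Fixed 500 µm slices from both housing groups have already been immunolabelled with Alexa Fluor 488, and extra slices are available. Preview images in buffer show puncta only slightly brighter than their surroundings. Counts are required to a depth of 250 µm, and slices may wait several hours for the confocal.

Counts depend on faint puncta staying detectable, so the mounting medium will be settled first. Standard RIMS will not be the default, because its high iohexol content dims xanthene fluorophores, ours included, in a concentration-dependent way. We will favour OPTIClear (32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine, all w/v, pH 7-8). Its other solutes maintain the refractive index, leaving a smaller, though real, brightness penalty.

Because its benefit for synaptic labels is inferred, extra slices will be imaged in buffer and again in one of the two media under identical conditions. For matched surface puncta, we will compute retention as (signal minus background) in medium over (signal minus background) in buffer. We will also assess contrast at 250 µm, both immediately and after the longest anticipated wait.

Both groups will receive the brightest medium that permits counting at that depth, with equal immersion times, and will be stored in PBS afterwards. Densities will be averaged within each mouse before the groups are compared.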